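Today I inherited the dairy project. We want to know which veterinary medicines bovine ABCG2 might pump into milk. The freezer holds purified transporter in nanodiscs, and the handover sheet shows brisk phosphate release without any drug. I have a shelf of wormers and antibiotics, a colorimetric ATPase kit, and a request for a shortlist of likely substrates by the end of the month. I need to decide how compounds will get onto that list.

Most people would start by keeping whatever raises phosphate release. That could discard medicines that really are pumped. The rate is roughly (1 − f) × v_empty + f × v_loaded, with f the drug-bound fraction, so any cargo that cycles more slowly than the empty pump gives a decrease. Topotecan does this to human ABCG2 in nanodiscs, probably by slowing closure, although it stimulates in liposomes. Estrone-3-sulfate stimulates in both, so a brisk baseline leaves room for either direction.

I will therefore follow up decreases as well as increases. Each plate gets solvent, test drugs at 50 µM, a stimulator and an inhibitor, all on one preparation. Then I will titrate the responders, confirm them in a new reconstitution, and compare absolute rates and fold changes in proteoliposomes. Only direct vesicle uptake will earn a drug the label of substrate, and I will include important drugs with flat responses too.

I cannot assume that the cow protein matches the human one, where the evidence is already slim. Running both membranes will tell me.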